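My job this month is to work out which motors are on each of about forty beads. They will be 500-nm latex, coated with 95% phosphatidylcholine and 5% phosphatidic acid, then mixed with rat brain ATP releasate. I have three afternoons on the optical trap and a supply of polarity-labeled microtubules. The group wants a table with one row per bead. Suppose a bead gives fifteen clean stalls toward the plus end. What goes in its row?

So far I could only write that it has active kinesin. These beads usually hold one direction for an entire placement, even with a fluid coat, and many go the other way after release and return. Fifteen stalls are one trial. My trap time is better spent on new placements than on a longer first recording.

I will wash the beads beforehand. The table is supposed to describe what they carried from the outset, and with soluble motors in the chamber they might gain or lose some as I work.

For each bead, I will first note the stall direction against the polarity label. Next I will raise it until it is clear of the microtubule and the glass, cut the trap briefly, and recapture it, keeping it in view so I know it is the same bead. After a few seconds I will lower it onto the same microtubule and record again. I should expect something like half of my beads to show the opposite activity at that point.

Letting go may allow a different patch of motors to face the track, or lifting may end one team's exclusion of the other. I would handle the bead identically in both cases.

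A bead that repeats its direction could still be mixed, so it gets more rounds. I will budget up to five placements per bead. That is a practical limit, and I will not attach a confidence level to it, because the independence of placements is untested.

The table needs columns for the direction at each placement, the number of placements and the assignment. If my fifteen-stall bead pulls toward the minus end on any return, I will write "kinesin and dynein." Otherwise I will write "kinesin, with no dynein activity in five placements."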